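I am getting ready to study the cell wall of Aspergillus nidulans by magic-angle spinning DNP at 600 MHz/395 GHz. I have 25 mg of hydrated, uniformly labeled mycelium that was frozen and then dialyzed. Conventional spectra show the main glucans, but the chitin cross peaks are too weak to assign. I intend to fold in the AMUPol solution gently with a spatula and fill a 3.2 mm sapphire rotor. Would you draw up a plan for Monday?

Set aside 10–15 minutes to grind the sample in the AMUPol solution. Folding it in may leave your chitin peaks with no DNP gain, no matter how patiently you mix. The compact wall seems to admit the radical only with mechanical help, and that takes priority over gentleness.

On Monday morning, dissolve AMUPol to 10 mM in d8-glycerol/D2O/H2O at 60:30:10 by volume. Put 50 µL in a mortar with about 5 mg of mycelium and grind for the full period. Load about 3 mg of the wet paste and bring it to about 100 K.

Next, compare otherwise identical cross-polarization spectra with the microwaves on and off. Judge the anomeric region, 99–105 ppm, aiming for roughly a 30-fold gain and a 3–5 second buildup. These targets have not been widely tested, so let your own readings set the schedule. A weak wall response alongside enhanced glycerol calls for more grinding. If glycerol also fails, inspect the radical and microwave delivery.

Only then start the chitin correlations. To check for structural damage, compare conventional spectra of ground and untouched portions.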